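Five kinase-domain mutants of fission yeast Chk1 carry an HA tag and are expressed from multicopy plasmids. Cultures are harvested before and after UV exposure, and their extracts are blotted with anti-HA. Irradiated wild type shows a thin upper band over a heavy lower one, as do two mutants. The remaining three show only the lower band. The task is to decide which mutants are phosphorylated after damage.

Suppose a lane holds an amount T of Chk1, of which a fraction f shifts. The upper band is visible only when fT exceeds a detection limit L. A missing band therefore means that f is at most L/T, which need not be zero. Multicopy expression already lowers f, and a mutation may lower it further. Wild type exceeding the limit does not show that a mutant would.

It follows that we should raise T by enrichment and use a phospho-specific antibody, so that unmodified Chk1 does not swamp the signal.

1. Prepare the three mutants, wild type, S345A and empty vector. Leave half untreated, irradiate half on filters at 100 J/m², and allow recovery in medium until wild-type phosphorylation is strong.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors. Clear at low speed.
3. Rotate 10 mg of protein in 500 µL for one hour at 4°C with mouse anti-HA, titrated by Chk1 depletion. Add 50 µL of protein A beads for another hour.
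4. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Run two 55 µL portions on 8% gels. Probe one for fission yeast phospho-S345 Chk1 and the other with rabbit anti-HA.

A reproducible induced phospho-specific band of any intensity is positive, as are the original clear shifts. An absent band means "no detectable S345 phosphorylation" only with recovery comparable to wild type, a wild-type response and blank negative controls. Poor recovery lowers T and settles nothing.

Finally, compare the calls with UV survival or checkpoint delay. A functional negative should prompt a sensitivity check, although function cannot replace the blot. Support for this procedure is limited and its sensitivity gain is unmeasured, so dilute irradiated wild-type material to find your own limit. Other sites are not assessed.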